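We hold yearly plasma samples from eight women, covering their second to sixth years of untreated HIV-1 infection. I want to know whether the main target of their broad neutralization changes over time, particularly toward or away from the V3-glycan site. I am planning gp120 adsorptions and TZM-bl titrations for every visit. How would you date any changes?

Most people would plot gp120 depletion by year and call a decline a change of target. But some broad plasmas deplete weakly while remaining N332-dependent, so that could invent a switch. This varies from lab to lab, so compare both readouts in your series. At each visit, titrate the same wild-type viruses beside their single and double supersite glycan knockouts. A greater than 2-fold ID50 loss in over three backgrounds is a reasonable criterion. Date gains and losses of N332 dependence from those comparisons.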